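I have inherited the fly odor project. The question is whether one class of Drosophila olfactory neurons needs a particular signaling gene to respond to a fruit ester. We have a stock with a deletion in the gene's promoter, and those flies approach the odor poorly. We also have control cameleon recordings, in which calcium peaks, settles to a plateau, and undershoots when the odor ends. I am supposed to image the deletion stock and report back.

Poor attraction doesn't tell me that the gene is completely off in these neurons. I need a true null beside this stock, with the same sensor and both lesions sequenced.

The worm neuron AFD is my warning. Its late CO2 rise grows in the promoter mutant tax-2(p694) yet vanishes in the null tax-2(ot25), and neither silences the cell. I'll therefore score peak, plateau, and undershoot individually as (Rf − R0)/R0. Rf is YFP/CFP during the phase, and R0 is the ratio before the relevant odor switch. Control traces will set my windows.

That worm null also weakens gcy-8, the promoter driving the sensor. I don't know whether our driver behaves similarly, so I'll keep and genotype faint flies, measure resting brightness, and lengthen exposures if needed, matching controls to each setting.

I'll start with 10–20 flies per genotype across several days, including blank puffs. A phase counts as missing only if a normal one would clear the noise. If the alleles disagree, I'll try cell-specific rescue.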